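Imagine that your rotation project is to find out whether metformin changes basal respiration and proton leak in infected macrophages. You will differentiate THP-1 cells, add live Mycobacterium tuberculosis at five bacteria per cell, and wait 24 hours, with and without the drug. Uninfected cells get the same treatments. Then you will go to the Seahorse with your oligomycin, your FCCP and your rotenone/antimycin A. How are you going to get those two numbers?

Give every group matched wells that never get FCCP. Read their baseline, add oligomycin, add rotenone/antimycin A, and take what remains as that group's background. Baseline minus background is basal respiration. The oligomycin reading minus background is proton leak.

Why bother? Once these infected cells have seen FCCP, their last reading climbs above where they started, perhaps through an oxidase burst. Subtract that, and both of your answers are negative. So put the extra wells on your very first plate, and judge metformin using their background.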